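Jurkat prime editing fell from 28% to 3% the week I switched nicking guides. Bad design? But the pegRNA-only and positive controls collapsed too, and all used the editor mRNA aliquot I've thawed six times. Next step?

Repeat the experiment with a fresh aliquot of editor mRNA, and keep the new nicking guide for now. It can't explain the failure of controls that didn't contain it, whereas six thaws, each a chance for RNase contamination, could easily have damaged such a long transcript.

Use one batch of cells and your usual settings for these conditions, then read editing at 72 hours:

- Test the positive control with fresh and old mRNA side by side. Recovery with fresh mRNA alone confirms the cause.
- Test your pegRNA with fresh mRNA and the old nick, the new nick or no nick. This gives the new design a fair trial in the same run.
- Deliver GFP mRNA alone, checking fluorescence and viability the next day. Healthy Jurkats should usually be well over 80% positive.

For a same-day clue, run both aliquots on a TapeStation or denaturing gel. A smear or weak full-length band supports degradation, although an intact band doesn't prove activity.

If fresh mRNA doesn't rescue editing and GFP is poor, suspect the cells or delivery. Use fresh electroporation solution and cells above 90% viability, growing at around 0.4–0.8 million per mL. Wash them well in PBS, since serum carries RNases, and add the RNA just before pulsing. If they still struggle, test for mycoplasma and thaw an earlier passage.

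If GFP is good but editing stays low, try another editor lot, because a short GFP transcript can survive handling that ruins a long one. Replace any shared water or guide diluent too. Editor plasmid can serve as an independent check if you have no other mRNA.

Only redesign the nick if the controls recover and it still underperforms. In that case, return to the old guide, or try a PE3b design or another nick 40–90 bases away.

When you thaw the next stock, split it into single-use portions in low-binding tubes and store them at −80 °C.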